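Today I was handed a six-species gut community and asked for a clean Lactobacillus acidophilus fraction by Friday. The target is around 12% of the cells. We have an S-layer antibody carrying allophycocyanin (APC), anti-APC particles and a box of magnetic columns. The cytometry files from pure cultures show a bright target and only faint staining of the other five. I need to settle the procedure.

My first thought is to label, capture and rinse. But those files only tell me what the antibody binds. In the community, other species may bind the lactobacilli themselves, and the magnet would hold the whole cluster. I doubt a strainer or second column would part them.

The contacts appear to involve surface proteins, so I'll use trypsin once the antibody and particles are on. I'll wash at 13,000 × g for 5 minutes and pipette off all the supernatant, since serum would inhibit digestion. The pellet gets about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, followed by the column, three washes and elution.

Will I digest my label too? Fluorescence and retention can survive this, though the evidence is narrow. I'll run an untreated half alongside and inspect both fractions from each. Dark events should dwindle in the eluate while my target yield holds. If yield slips, I'll digest for less time.

A mixed cluster still looks positive, so I won't call anything clean before plating and sequencing.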